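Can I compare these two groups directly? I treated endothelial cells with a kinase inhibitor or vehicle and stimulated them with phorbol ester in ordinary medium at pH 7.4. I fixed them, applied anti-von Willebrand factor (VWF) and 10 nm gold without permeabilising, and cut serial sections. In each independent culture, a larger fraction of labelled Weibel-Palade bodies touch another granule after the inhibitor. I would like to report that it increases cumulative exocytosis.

Yes, compare them directly and report inhibitor minus vehicle. For each culture, divide the fused granules that clearly touch another granule by all fused granules scored. Take the difference within each experiment, then give the mean and a confidence interval across independent experiments.

This comparison goes wrong when anti-VWF is in the medium while cells are secreting. It traps cargo and can interact with a treatment that slows release. Actin disruption is the familiar example: on its own it leaves granules open for minutes with no extra cumulative fusion, but with antibody present the increase is large, probably because retained cargo stalls clathrin-mediated retrieval. In that design, even a normal antibody-only control is no protection.

Your antibody only met fixed cells, so it cannot have influenced fusion. Your medium was also neutral, so acid was not stopping VWF from unfurling. You already have the comparison that estimates the inhibitor's own effect, and you need no extra antibody arms.

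In the write-up, say that membrane contact is a proxy for fusion. Leave the mechanism open too, since the inhibitor might itself impair release or retrieval.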